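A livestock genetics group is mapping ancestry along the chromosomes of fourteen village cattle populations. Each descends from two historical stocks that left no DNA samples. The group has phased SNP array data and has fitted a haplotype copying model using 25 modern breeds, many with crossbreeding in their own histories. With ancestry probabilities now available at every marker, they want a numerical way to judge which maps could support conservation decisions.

The donor breeds are themselves often crossbred, so a breed may be equally related to both historical stocks. That matters because of how ancestry calls arise.

Recombination leaves each chromosome as a mosaic of stocks a and b. The model detects a boundary when the pattern of breeds being copied changes. If both stocks copy the same breeds at the same rates, there is no change to detect, however large their Fst. Stock divergence can thus be nearly uncorrelated with expected accuracy.

A useful measure must instead compare the stocks through each breed p. Rebuild partial stock genomes from the most probable segment assignments, omitting fits with an almost empty minor stock. Estimate F(a,b), F(a,p) and F(b,p) by Weir–Cockerham Fst. Assignment leaves uneven sample sizes, so count them locus by locus, and pool numerators and denominators before dividing.

The difference F(a,p) − F(b,p) vanishes for an equidistant breed. Squaring removes its sign, and scaling by the mean distance discounts breeds remote from both stocks. This motivates the central quantity:

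Rst = mean over p of [F(a,p) − F(b,p)]²/{0.5[F(a,p) + F(b,p)]}.

Expected accuracy is the variance of the probabilities divided by the implied variance of true ancestry. For G haploid probabilities X, it is approximately [ΣX² − (ΣX)²/G]/[ΣX − (ΣX)²/G]. Cattle are diploid, so X becomes X₁ + X₂ and the denominator gains 2ΣX₁X₂.

When accuracy and Rst are both low despite substantial F(a,b), suspect the breed set. When only accuracy is low, consider ancient crossing or very little minor ancestry. Rank the herds on the same breeds, without a cutoff. For the lowest, check whether both stocks share a nearest breed, and verify dates independently even if they look precise.

This reasoning does not guarantee prediction. Support for Rst is limited and comes from humans, where the association is modest. Simulate cattle crosses with the parent breeds held out to measure how far expected accuracy exceeds the truth.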